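How much of a result was there before the treatment? Researchers kill inhibitory neurons in Vgat-FlpO mice to study epilepsy, but operated carriers may have seizures with those neurons spared, perhaps because the engineered insertion disturbs inhibition. Any established stock can likewise supply part of the very effect that an experiment is meant to produce.

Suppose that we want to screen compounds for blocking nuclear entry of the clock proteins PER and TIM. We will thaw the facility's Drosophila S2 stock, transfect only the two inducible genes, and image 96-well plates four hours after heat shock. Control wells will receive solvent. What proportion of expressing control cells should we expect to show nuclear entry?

The forecast rests on an unmeasured ability of the host, and a host that performs badly can imitate a successful intervention.

- The facility's cells match the mouse line.
- The compounds match neuron killing.
- Cytoplasmic PER and TIM in solvent wells match seizures without ablation.

With controls already looking blocked, true inhibitors would barely stand out.

No single proportion can be promised. Some sublines eventually show entry in most cells, while others begin at around four hours and level off near half. The probable reason is a shortage of importin α1, which TIM needs to carry PER inside. Even efficient cells can lag five or six hours, so lateness alone isn't diagnostic.

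Whereas the mouse background is handled by subtraction, this one may be correctable. Before screening, follow wild-type PER and TIM for eight hours with either full-length importin α1 or empty vector, scoring nuclear and uniform cells separately. If import is limiting, expect supplemented entry to be earlier or more complete, possibly beginning by two hours. Then screen with a fixed importin dose, keep matched unsupplemented wells for weak inhibitors, and take the imaging time from the pilot.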